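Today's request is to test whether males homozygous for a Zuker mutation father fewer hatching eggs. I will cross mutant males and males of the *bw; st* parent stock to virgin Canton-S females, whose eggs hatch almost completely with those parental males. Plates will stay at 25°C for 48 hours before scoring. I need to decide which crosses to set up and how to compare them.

Every mother here is Canton-S. I would worry about the baseline if *bw; st* females were laying, since they can hatch only half their eggs, and I would then add heterozygote mothers and perhaps stage embryos. In my crosses that background enters only through the fathers, and the parental males already give almost complete hatching. One matched control cross is therefore enough. I will score a few hundred eggs per cross over several collections, keep them all in the count, and compare mutant fathers directly with parental fathers.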